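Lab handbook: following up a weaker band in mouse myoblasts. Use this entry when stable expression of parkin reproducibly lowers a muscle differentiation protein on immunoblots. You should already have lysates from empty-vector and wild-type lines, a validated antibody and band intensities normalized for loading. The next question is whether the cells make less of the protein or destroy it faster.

Keep parkin's active site intact and change its location. Parkin represses genes as well as ubiquitinating proteins, and a catalytic-cysteine mutant can lose both functions. A band that returns with such a mutant could make pure repression look like degradation.

1. Add a nuclear export signal (NES) to the N terminus of wild-type parkin, to move a working enzyme away from DNA. Run it beside empty vector (EV) and wild type (WT).

2. Image and fractionate the cells, then calculate nuclear/(nuclear + cytoplasmic) signal. Everything that follows depends on nuclear depletion, although some signal will remain.

3. Titrate WT to the fusion's abundance, because the fusion can express poorly and seem inactive for that reason alone. A second target that still falls helps establish activity.

4. Calculate the retained effect, R = (EV − NES)/(EV − WT). Near zero, the reduction requires nuclear parkin, which favors repression. Near or above one, a cytoplasmic route is sufficient. Values in between suggest mixed control or incomplete export. Never report R as the fraction due to degradation, since extra cytoplasmic parkin may strengthen that route.

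5. Quantify the mRNA in all three lines. The separation has worked if repression seen with WT disappears with the fusion. If the protein still falls, it is probably controlled both ways.

6. Seek independent support, because location alone proves neither mechanism. For repression, test promoter occupancy and a reporter lacking the binding site. For degradation, follow co-immunoprecipitation with ubiquitination or half-life measurements.

Export also removes any degradation that occurs in the nucleus, and the tag may alter ligase activity. Experience with this design is narrow, so use steps 2, 3 and 5 to validate it in myoblasts.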